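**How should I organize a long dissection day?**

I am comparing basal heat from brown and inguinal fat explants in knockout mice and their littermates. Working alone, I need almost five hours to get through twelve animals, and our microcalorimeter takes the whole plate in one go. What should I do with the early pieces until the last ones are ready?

Most people would reach for ice, perhaps with BIOPS, and then confirm viability with isoproterenol. However, that can leave brown fat at half its basal output even after rewarming, while stimulated output stays normal, so the check falsely reassures you.

Put each piece immediately into nutrient-containing DMEM at 37 °C and load within six hours. Both depots should give about as much heat as fresh tissue. The evidence is limited, so include comparable pieces harvested just before loading, and compare their unstimulated heat per gram with that of your earliest pieces.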